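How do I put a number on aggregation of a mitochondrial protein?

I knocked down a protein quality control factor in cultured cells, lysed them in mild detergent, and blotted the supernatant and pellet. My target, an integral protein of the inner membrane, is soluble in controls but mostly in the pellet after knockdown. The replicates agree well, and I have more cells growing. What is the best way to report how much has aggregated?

Split your next lysates and sonicate one half of each in the detergent, before centrifugation. This comparison can reverse your conclusion. After mild extraction alone, a membrane protein can pellet heavily yet be largely released by sonication, while resistant aggregates stay insoluble. Good replicates and soluble controls cannot tell these apart.

1. Extract control and knockdown cells at about 2 mg/mL protein in buffered saline with protease inhibitors and 1.5% dodecyl maltoside for 30 minutes on ice.
2. Save some input and divide the rest. Start with eight 5-second pulses on ice for one half, avoiding heat and foam. Sonicating the pellet later in denaturant is no substitute.
3. Spin both halves at 20,000 × g for 15 minutes at 4°C and keep the supernatants.
4. Wash the pellets twice with PBS. Dissolve each in its original lysate volume of buffered 8 M urea with 1% SDS, mixing vigorously for an hour.
5. Blot equal volumes and calculate pellet/(pellet + supernatant). Check that the fractions sum to the input, and report total abundance separately.

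Set the power so that a known aggregating protein stays in the knockdown pellet while SOD2 and VDAC are extracted. If unsure, add pulses until your target's insoluble share levels off with those controls holding.

If the excess pellet signal survives, aggregation is supported. If it is released while the known aggregate stays put, report detergent-insoluble but sonication-sensitive material. Your present blots show only reduced extractability.

The evidence for this behavior covers few proteins, so you need to measure it for yours. Release also does not prove native folding, since loose aggregates and incompletely extracted membranes could both disperse. Keep the unsonicated values, especially if weak assemblies interest you.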